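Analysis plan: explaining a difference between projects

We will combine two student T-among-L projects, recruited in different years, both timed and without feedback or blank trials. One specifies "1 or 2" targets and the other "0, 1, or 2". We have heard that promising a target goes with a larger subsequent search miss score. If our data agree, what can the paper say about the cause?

We will first separate the score into its components. If lone-target accuracy is higher while pair accuracy is similar, we will write: "The larger score reflects a higher single-target baseline. Instructions are the likely explanation, although year and project also differ."

Searchers promised a target gain lone hits at least partly by looking longer when empty-handed. Readier clicking on doubtful items may contribute, so we will report search times and false clicks alongside both scripts. To settle whether wording is responsible, we will propose randomly assigning it on identical displays.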